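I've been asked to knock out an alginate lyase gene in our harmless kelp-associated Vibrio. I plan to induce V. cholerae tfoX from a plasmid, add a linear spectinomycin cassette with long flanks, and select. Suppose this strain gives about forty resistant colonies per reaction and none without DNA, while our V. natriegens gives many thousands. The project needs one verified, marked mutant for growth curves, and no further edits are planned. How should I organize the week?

I'll run the transformation with the tfoX plasmid I already have and pick colonies. Forty candidates are plenty when the job is to put one correct strain in the freezer.

A low yield under tfoX induction can mean that QstR, a second regulator needed for competence, is limiting. Comparing tfoX alone with tfoX plus qstR is worthwhile when a shortage of transformants holds the work back, or when I'm judging an isolate as a future editing host. Here there is a single selectable edit, with nothing to follow it. Even a hundred times more colonies would leave me picking the same handful.

So I'll grow and induce the cells as usual, add the cassette, and plate on spectinomycin beside the normal no-DNA control. Then I'll restreak about six colonies, confirm both junctions and loss of the lyase gene by PCR, and sequence the locus in one good clone. Once that clone is cured of the plasmid, I'll freeze it and start the growth curves.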